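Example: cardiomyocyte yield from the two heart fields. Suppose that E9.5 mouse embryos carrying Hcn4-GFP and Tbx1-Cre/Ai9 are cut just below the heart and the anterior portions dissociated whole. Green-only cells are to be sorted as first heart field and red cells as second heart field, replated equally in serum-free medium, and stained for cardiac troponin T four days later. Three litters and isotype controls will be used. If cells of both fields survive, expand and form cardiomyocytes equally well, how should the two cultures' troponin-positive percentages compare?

The troponin-positive percentage depends on how well cardiac cells perform and on what fraction of each sorted population was cardiac to begin with. Equal performance gives equal percentages only if the two gates are similarly pure.

At E9.5, Hcn4-GFP cells lie mainly in the heart tube and inflow region, and many are already troponin-positive cardiomyocytes. The red gate is very different. Tbx1-Cre permanently labels the descendants of any cell that expressed it, including pharyngeal endoderm, pharyngeal surface ectoderm, otic epithelium, head mesenchyme and endothelium, as well as the second heart field. Because the whole anterior embryo is dissociated, all of these enter the sort. Cardiac cells are probably a minority of the red population. As a rough illustration, if 80% of green cells and 20% of red cells are cardiac, identical behaviour produces a fourfold difference. Serum-free culture may shift these proportions, but cannot be relied on to remove the other lineages in four days.

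Head muscle progenitors are also labelled, and developing skeletal muscle can express cardiac troponin T, so some might be scored as cardiomyocytes. To close the gap, however, they would have to make up much of the red population and differentiate efficiently within four days. Both are unlikely, so their main effect is to add to the dilution. Extra litters and isotype controls do not correct this difference in starting composition.

The green-only culture should therefore show a substantially higher troponin-positive percentage, plausibly by severalfold, even if the two fields are equally capable. That result would not show greater cardiogenic potential in the first heart field. A fairer comparison would dissect out the heart and adjacent pharyngeal mesoderm, exclude EpCAM-high epithelium and CD31-positive endothelium, and stain freshly sorted aliquots for Nkx2-5 and troponin T. Yield could then be expressed per starting cardiac cell, allowing for those already differentiated.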